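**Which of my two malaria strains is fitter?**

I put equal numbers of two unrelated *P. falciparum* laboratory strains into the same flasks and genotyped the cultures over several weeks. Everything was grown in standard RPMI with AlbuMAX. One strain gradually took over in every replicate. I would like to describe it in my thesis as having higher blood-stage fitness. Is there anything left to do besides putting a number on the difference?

**Best answer:** So far you know which strain wins in AlbuMAX. Strains can respond differently to the supplement, enough for the ranking to flip in human serum, and more AlbuMAX replicates cannot reveal that.

Repeat the experiment with simultaneous arms made from one base medium, one containing 0.5% AlbuMAX II and the other 10% compatible, non-immune human serum. Match the erythrocytes and handling. Give each strain two cycles by itself in each medium, then mix synchronized rings equally in replicate wells. Genotype at the start and every cycle for seven or eight cycles, using an assay checked against known DNA mixtures.

For your number, take one strain's fraction p and fit ln[p/(1−p)] against cycle within the quantifiable range. The negative slope is its cost per cycle. Give a value for each medium and test whether the slopes differ.

Nobody knows well how often rankings reverse, so yours may hold. Check with fresh serum and another erythrocyte donor, and name the media whenever your thesis calls a strain fitter.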